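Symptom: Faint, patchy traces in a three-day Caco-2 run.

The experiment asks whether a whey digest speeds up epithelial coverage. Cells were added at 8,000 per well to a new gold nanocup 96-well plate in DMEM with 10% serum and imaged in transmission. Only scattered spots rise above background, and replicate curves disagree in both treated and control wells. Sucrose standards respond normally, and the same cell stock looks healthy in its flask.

The likely cause is too little cell material close to the gold. Normal sucrose readings suggest that the optics work, but the sensor sees only the underside of well-attached cells. Serum proteins alone give Caco-2 a relatively poor hold on gold, and 5,000–10,000 cells leave the signal sparse. A longer exposure cannot supply the missing contact.

The main remedy is to coat with polyethyleneimine (PEI) and raise the seeding to 20,000. This positively charged film promotes spreading, and usually gives a stronger response than bare gold, poly-L-lysine or collagen IV.

1. Dispense 50 µL of sterile 100 µg/mL PEI into fresh wells, including blanks. Leave for two hours at 37°C.
2. Rinse twice with sterile water. Unbound PEI harms cells.
3. Add warm medium, with digest where appropriate, let it equilibrate, and take a cell-free baseline. A baseline taken before coating would count the film as cell signal.
4. Exchange the liquid for 100 µL of identical medium holding 20,000 cells. Adjust the number if your wells have a nonstandard area.
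5. Acquire images at 15-minute intervals for 72 hours.
6. Select the channel that responds most to sucrose, which may well be red. For each frame, compute corrected intensity = pixel intensity − mean cell-free background, then plot covered area and amplitude.

A successful run should level off at about 72 hours while coated blanks remain flat. Verify full coverage from the images or with crystal violet. It does not establish that tight junctions have formed.

This fix has not held in every laboratory, so run bare wells alongside and measure the improvement. If traces stay weak, titrate both PEI and cell number, since 20,000 may not be optimal. Also test the digest in a few uncoated or collagen-coated wells, because it is unknown whether PEI binds charged components or masks their effects.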